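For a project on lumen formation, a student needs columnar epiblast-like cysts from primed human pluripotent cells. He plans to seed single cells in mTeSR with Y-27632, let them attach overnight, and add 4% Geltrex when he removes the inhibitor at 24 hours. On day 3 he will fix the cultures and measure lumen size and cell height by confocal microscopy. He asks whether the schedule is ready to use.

**Question 1. When does waiting a day before adding matrix cause trouble?**

It causes trouble when the aim is to obtain germ cell-like cells without added BMP4. Those cells arise beside amnion-like cells in irregular, mixed cysts, which are favoured by adding 4% Geltrex about 2 hours after seeding. That first overlay has to contain Y-27632, which stays until hour 24. Delaying the matrix until 24 hours gives mostly epiblast-like cysts or amniotic tissue, with no germ cell-like cells.

**Question 2. Does that concern apply to this student?**

It does not, because he needs columnar epiblast-like cysts. Nothing he measures depends on germ cell induction, and a later overlay suits the tissue he wants. Moving it forward would give him more irregular colonies of mixed lineage, making lumen size and cell height harder to interpret. He should keep his overnight attachment.

**Question 3. How should he carry out and check the experiment?**

He can proceed in the ordinary way.

1. He coats the imaging surface with 1% Geltrex for at least one hour at 37°C.
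2. He seeds about 30,000 single cells/cm² in mTeSR with 10 µM Y-27632 and incubates them at 37°C overnight.
3. At 24 hours, he replaces the medium with inhibitor-free mTeSR into which 4% (v/v) Geltrex has been mixed cold.
4. He renews that medium each day, including the matrix.
5. On day 3, he fixes the cultures, stains nuclei and cell outlines, and collects confocal stacks.

This schedule can also produce squamous amniotic tissue, so he should not assume that every cyst is epiblast-like. Staining for NANOG and the amnion marker ISL1 will help him separate them. He can then take his measurements from the columnar, NANOG-positive, ISL1-negative cysts.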